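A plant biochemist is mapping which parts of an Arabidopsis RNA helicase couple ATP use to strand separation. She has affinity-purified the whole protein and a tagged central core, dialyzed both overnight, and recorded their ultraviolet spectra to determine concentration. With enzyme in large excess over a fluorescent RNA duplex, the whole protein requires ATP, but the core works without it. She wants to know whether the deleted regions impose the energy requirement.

Absorbances add, so each spectrum records the protein plus whatever stayed bound to it. A core may retain nucleotide that the whole protein loses, making their activities alone a misleading comparison.

Let c be the subunit concentration, ε its molar extinction coefficient at 280 nm including the tag, and n the adenine nucleotides per subunit. Clean protein has an A260/A280 near 0.6, so in a 1 cm cell blanked with dialysis buffer:

A260 = c(0.6ε + 15,400n)

A280 = c(ε + 2,300n)

Taking their ratio, R, cancels c, and rearranging gives:

n = ε(R − 0.6)/(15,400 − 2,300R)

If ε were 50,000, a ratio of 0.9 would imply roughly one nucleotide per subunit, far outnumbering her duplexes.

Bound RNA also raises R, and retention has only indirect support from other enzymes, so she needs a functional test. She should dialyze until R plateaus near 0.6, checking for nucleic acid if it stays high, and verify integrity by SDS-PAGE. She should then assay equal concentrations of original and redialyzed core with and without ATP. Restored dependence supports carryover, while complete inactivity suggests damage. Only persistent activity should turn her toward nucleases or passive melting.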